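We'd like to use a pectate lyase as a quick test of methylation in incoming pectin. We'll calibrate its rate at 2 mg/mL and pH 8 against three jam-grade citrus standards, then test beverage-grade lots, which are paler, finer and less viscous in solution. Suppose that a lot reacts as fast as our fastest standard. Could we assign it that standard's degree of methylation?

You'd be inferring one property from a response, in samples that differ from the standards in other ways. Anything else that boosts the response will be converted into a false value. Brain imaging has this trouble with an index of water movement along vessels: nerve fibres running in the same direction inflate it, and get read as greater flow.

Your less viscous lots probably contain shorter chains, which lyases often cleave faster. A lot with unfavourable methylation could thus match your best standard and be misgraded.

So you couldn't assign that value yet. Chain length can predict lyase activity better than methylation does, although this is a correlation and your enzyme may be an exception. Run lots and standards on size-exclusion chromatography, and calibrate with size-matched pectins whose methylation you've measured by saponification.

Also, methylation often acts mainly on Km, with less change in Vmax, so differences can vanish or reverse by 2 mg/mL. Titrate the matched standards from 0.01 to 2 mg/mL and choose a concentration that separates them unambiguously. If none does, measure each lot's methylation chemically.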